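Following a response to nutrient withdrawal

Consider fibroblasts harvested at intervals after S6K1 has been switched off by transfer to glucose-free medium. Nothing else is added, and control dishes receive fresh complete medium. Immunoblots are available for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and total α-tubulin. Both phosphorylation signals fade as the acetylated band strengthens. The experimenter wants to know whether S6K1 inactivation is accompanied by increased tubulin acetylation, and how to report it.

Divide acetylated tubulin by total α-tubulin in every lane, then divide by the same ratio from the fed dish harvested at that time. Values above one indicate increased acetylation. Normalize each phosphorylation signal to its own total protein in the same way, and plot all three time courses with the variation among independent cultures. Use only exposures within the linear range.

Extra care is needed when PF-4708671 stands in for stress. That compound silences the enzyme while increasing its Thr389 phosphorylation, so the site stops tracking activity. Acetylation can then fall, perhaps because it relies on the dephosphorylated protein. Here, however, glucose withdrawal is the only treatment. It suppresses mTORC1, so Thr389 phosphorylation and kinase activity decline together, as the two fading signals confirm.

The ordinary reading therefore holds. Take the loss of phospho-Thr389 as evidence of S6K1 inactivation, and report the accompanying acetylation as a response to the stress. No inhibitor controls are needed for that conclusion. Claiming that the response requires S6K1 would be a separate question, addressed by depletion and re-expression.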